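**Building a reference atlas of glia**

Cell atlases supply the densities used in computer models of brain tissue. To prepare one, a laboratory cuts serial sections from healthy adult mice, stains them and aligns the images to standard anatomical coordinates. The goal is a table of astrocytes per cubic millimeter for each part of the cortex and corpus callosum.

One easily segmented stain will not necessarily serve every region. S100B can label nearly all GFAP-positive cells at the callosal midline during demyelination, yet miss up to roughly two fifths laterally in healthy mice. GFAP, in turn, misses many healthy cortical astrocytes. The callosal figures are provisional, so test each subregion by co-staining both markers with SOX10 and DAPI. Among SOX10-negative cells expressing either marker, calculate the share that each detects. Select by that share before considering convenience, remembering that astrocytes lacking both remain uncounted.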